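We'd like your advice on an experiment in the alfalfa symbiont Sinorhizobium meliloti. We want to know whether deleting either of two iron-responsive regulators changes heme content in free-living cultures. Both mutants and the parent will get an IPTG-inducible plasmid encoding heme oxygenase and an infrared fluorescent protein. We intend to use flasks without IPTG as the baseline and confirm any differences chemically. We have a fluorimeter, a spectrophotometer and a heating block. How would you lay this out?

Cells carrying a heme-consuming sensor can rank differently in heme content from the same strains without it. A Pseudomonas aeruginosa transporter mutant, for instance, falls below wild type with such a sensor and lies above it without one. Its deficit is chemically real and remains when inducer is omitted. Whether your rhizobia will do the same is something your design should find out, and flasks without IPTG cannot do that, because basal expression still supplies oxygenase.

1. Make an empty-vector version of the parent and of each mutant. This is the addition that matters most, as these cultures will show what the deletions do in the absence of the sensor.
2. Grow each genotype three ways: with empty vector, with the sensor and no IPTG, and with the sensor plus IPTG. Start about four independent cultures per group. Keep the medium, including iron and any added heme, and the harvest time the same.
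3. Measure heme chemically in washed cells from every flask. Suspend each sample in oxalic acid, heat one portion, and keep another unheated. Subtract the unheated portion's porphyrin fluorescence from the heated portion's, and divide by biomass.
4. For a second measurement, you can run pyridine hemochrome on your spectrophotometer. It can disagree with the fluorescence assay even about which strain is higher. If it does, withhold a verdict on that mutant.
5. Divide each mutant's heme per biomass by the parent's in the same condition, and compare the three ratios, allowing for replicate scatter. A match between the two sensor conditions is not enough.

Treat the regulators separately, since a sensor that preserves one mutant's phenotype can still distort another's. Where the ratios agree with and without the sensor, carry on with infrared readings for that mutant under these conditions. Where they clearly diverge, report the regulator's effect from the empty-vector cultures.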